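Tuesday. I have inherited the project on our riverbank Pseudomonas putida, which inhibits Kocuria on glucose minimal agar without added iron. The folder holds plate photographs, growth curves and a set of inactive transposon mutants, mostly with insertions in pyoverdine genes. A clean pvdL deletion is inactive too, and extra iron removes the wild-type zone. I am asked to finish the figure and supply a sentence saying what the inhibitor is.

My first impulse is to write "pyoverdine", but nobody has tested the molecule. The deletion and the iron switch off the same pathway, so anything else relying on its machinery or signalling would disappear as well. Siderophores often do inhibit, and it is unclear how often this inference fails, so I need to check our strain.

Purified material comes first. I'll bind filtered supernatant to C18, wash with water, elute with 70% acetonitrile, remove the solvent and check purity by HPLC. Then I'll dose Kocuria on our usual agar below, at and above the level the strain makes, beside solvent and iron-saturated controls. Slight inhibition won't explain a strong zone.

Can I get pyoverdine without activity? I'll see whether any inactive mutants still make it, and compare glucose and casamino acids cultures, assaying their extracts on identical plates.

I'll also fractionate parent and mutant cultures to see whether activity travels with pyoverdine. For now, my sentence is: "Inhibition requires pvdL and low iron, and the compound remains unidentified."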